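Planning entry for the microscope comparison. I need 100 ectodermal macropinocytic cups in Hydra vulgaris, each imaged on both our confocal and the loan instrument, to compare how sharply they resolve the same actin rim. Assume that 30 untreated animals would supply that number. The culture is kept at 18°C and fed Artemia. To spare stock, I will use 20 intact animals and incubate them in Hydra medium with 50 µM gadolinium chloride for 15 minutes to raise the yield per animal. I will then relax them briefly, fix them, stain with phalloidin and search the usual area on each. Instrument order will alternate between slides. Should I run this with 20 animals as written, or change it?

Thirty untreated animals supplying 100 cups means about 3.3 each, so twenty must supply five each. The treatment needs to raise the yield by half, and without any effect the collection would stop near 67. The direction of gadolinium's action is therefore the first thing to settle.

Gadolinium blocks stretch-activated channels and other calcium entry, which might suggest that it would suppress uptake. Cup formation, however, requires membrane slack enough to ruffle, and tension tends to oppose it. In an epithelium routinely stretched over a fluid-filled cavity, blocking the stretch signal should release that restraint. Intact animals suit this reasoning, 50 µM is an ordinary blocking concentration, and the ectoderm faces the bath directly. Fifteen minutes is enough for actin structures that form within minutes, and a 50% increase is a modest demand.

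More rings need not mean more uptake, since cups that stall before closing would also accumulate. That would undermine a study of macropinocytosis rates, but here a stalled cup still supplies an actin rim. Likewise, any drug-induced change in rim thickness is presented to both microscopes, because each fixed cup is its own control. Phalloidin also marks the apparatus around nematocytes and the cell junctions, but these differ in size and shape from broad apical cups and are equally present in untreated animals.

Cups could close during relaxation, although that step is brief and would also affect the untreated yield. Searching the usual area keeps the two yields comparable. The remaining false signal would be one instrument appearing sharper merely because it imaged the rim before bleaching, and alternating the order already balances that. None of these points justifies spending ten more animals.

Run it with 20 animals as written. I am reasonably confident that the gadolinium treatment will bring you to 100 cups, though the exact gain is a forecast, and the paired comparison of rim sharpness is sound.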